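A sprouted bottle gourd seed sits for a day in a cloudy suspension of Agrobacterium, which delivers a gene-silencing vector. The share of silenced seedlings peaks at a fairly low bacterial density. In a denser suspension, far fewer become silenced, possibly because the bacterial load stresses them. The general point is that increasing a necessary input can eventually lower the useful output.

**Exercise**

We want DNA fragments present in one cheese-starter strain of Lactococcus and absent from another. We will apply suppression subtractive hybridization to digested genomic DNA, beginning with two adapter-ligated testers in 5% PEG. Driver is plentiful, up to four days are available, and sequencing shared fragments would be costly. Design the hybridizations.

**Solution**

Time in the first hybridization is our equivalent of bacterial density, and it is tempting to use all we have. However, the strands left unpaired are the raw material for amplifiable hybrids in the second. With mammalian cDNA, more than about 18 hours can leave no library. We should suspect the same danger here, without assuming the same deadline for a small genome.

Whereas the seeds just need fewer bacteria, a lengthy subtraction can be made profitable by forcing the later annealing. Try first steps of 2, 8, 18 and 45 hours. Combine each pair without denaturing, and run the second step for 24 hours at both 5% and 15% PEG. The increase should preserve product at longer times. Check for product first, then select by quantitative PCR of a tester-only spike against shared genes.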